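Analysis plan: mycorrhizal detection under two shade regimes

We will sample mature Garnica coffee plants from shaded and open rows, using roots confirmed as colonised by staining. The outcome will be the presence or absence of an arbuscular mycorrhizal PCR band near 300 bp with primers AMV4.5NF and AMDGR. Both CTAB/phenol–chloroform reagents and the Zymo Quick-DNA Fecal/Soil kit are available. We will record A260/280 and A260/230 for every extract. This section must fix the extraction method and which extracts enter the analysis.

Zymo kit extracts of mature, colonised Garnica roots yield the expected band at A260/280 near 1.1 and A260/230 near 0.3, while CTAB extracts with slightly better ratios fail at equal nominal input. We will therefore use the kit and exclude nothing on ratios alone.

Before any low-ratio extract is dropped, we will amplify it neat and diluted 10-, 50- and 250-fold, each with and without added target DNA to expose inhibition. Valid runs require a positive spike-only control and a blank no-template control. Any extract producing the band without added target will be included at that dilution.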